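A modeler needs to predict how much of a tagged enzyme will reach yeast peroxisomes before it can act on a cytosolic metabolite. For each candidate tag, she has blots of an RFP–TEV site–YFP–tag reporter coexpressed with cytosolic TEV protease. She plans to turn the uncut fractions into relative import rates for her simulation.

Question 1. How could these inputs mislead her?

They could understate fast import, because protease probably enters peroxisomes bound to the folded reporter and keeps cutting.

Question 2. What should she check them against?

She should image RFP, which stays inside once imported. With B as the background-subtracted ratio of mean peroxisomal to cytosolic brightness, the imported fraction is f = Bv/(Bv + 1 − v), where the peroxisomal volume share v is about 0.0085.

Question 3. What enters the simulation?

Assuming competing first-order steps and matched protease levels, f/(1 − f) gives approximate relative import rates.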